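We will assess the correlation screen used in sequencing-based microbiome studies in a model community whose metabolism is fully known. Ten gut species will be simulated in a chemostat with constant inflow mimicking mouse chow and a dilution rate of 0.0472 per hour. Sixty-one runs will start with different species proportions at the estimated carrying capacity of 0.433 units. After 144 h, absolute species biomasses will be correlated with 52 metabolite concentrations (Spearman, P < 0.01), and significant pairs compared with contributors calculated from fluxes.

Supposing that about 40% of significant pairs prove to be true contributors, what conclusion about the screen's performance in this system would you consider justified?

I first want to know whether the screen and its benchmark describe the same thing. Both come from the same simulations, so there is no extraction bias, measurement noise or unknown metabolism separating them. Provided the flux contributions are accumulated over the run and refer to variation in final concentrations, the comparison is fair.

One difference from sequencing is the use of absolute biomass. Dividing by the total would leave Spearman correlations unchanged if that total were identical across runs. Starting every run at 0.433 doesn't guarantee this at 144 hours, but a shared nutrient supply and dilution rate should keep totals fairly similar. They would have to vary enough to reorder individual species' abundances to change much. More importantly, absolute biomass is what scales the fluxes, so using it gives the screen a favorable test. I wouldn't expect proportions to rescue its performance.

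Could chance account for the wrong pairs? There are 520 tests, so P < 0.01 should give roughly five chance hits at most on average. That would explain a 60% false share only if there were about nine significant pairs altogether. With dozens, most errors would be real associations without a direct contribution. I'd expect those here, since competition and cross-feeding let one species track a metabolite that another controls, and a stricter threshold would not reliably remove them.

I would conclude that the screen is an unreliable way to identify contributors in this system. Its positive predictive value is about 40%, so roughly three in five significant pairs are not contributors, even with noise-free absolute abundances. It may still enrich for candidates, depending on how common true contributors are among the 520 pairs, and the figure doesn't tell me how many it misses. The conclusion holds for this community and these conditions, without making 40% an estimate for real microbiomes.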